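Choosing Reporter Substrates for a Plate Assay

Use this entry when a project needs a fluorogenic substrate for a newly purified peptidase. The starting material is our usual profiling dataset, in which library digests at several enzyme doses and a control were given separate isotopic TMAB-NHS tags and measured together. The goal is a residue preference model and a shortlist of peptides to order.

1. Search for Tyr and His iodination (+125.897, +251.793 Da) and Cys cyanylation (+24.995 Da), and validate tag counts, charges and fragments. Reagent impurities can cause these reactions unevenly across tags.

2. Before modeling, remove all peptides containing Cys, Tyr or His, even those detected only unmodified. This step matters most, because side reactions deplete the unmodified peak. An unfiltered model can learn labeling chemistry and recommend a reporter that is never cut.

3. Compute 1 − enzyme/control for the survivors, often about half. Choose leads with dose-dependent losses reaching at least 60%, keeping products separate, because reporters need efficient cleavage.

4. Use the filtered library as the model's background, and mark the three residues as untested. Otherwise, their absence will read as rejection by the enzyme.

5. Confirm leads with reassigned tags before ordering, since artifacts travel with the tag. Test any wanted Cys, Tyr or His variants as synthetic substrates.

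6. Waive step 2 only when identical untreated aliquots show equal signals across all tags and negligible side products. Some batches may be clean, but ours must be checked.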